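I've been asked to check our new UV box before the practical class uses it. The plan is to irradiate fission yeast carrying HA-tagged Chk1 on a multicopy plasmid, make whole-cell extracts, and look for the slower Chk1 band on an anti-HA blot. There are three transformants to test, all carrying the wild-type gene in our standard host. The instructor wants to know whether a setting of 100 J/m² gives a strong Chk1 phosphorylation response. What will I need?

Multicopy Chk1 scored by mobility makes me pause, because that arrangement can mislead with mutants. D469G is phosphorylated after UV yet shows no shift in whole-cell extract, even beside a wild type that shifts. If I had a nonshifting mutant to classify, I would immunoprecipitate it from 10 mg of extract and blot for phospho-S345 and HA before calling it negative.

But all three transformants carry wild-type Chk1, and the question is whether they respond strongly. That response gives a visible shift even with multicopy expression. The direct blot will answer the question, and immunoprecipitation would use a lot of extract and antibody for no gain.

Here is what I'll do.

1. I'll grow each transformant to mid-log phase in selective medium so that it keeps the plasmid.
2. I'll split each culture and expose one half in a thin, uncovered layer at 100 J/m². The other half will get the same handling without UV.
3. I'll give both halves our usual recovery period, then harvest them and make extracts in the cold with phosphatase inhibitors.
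4. I'll boil equal amounts of protein in Laemmli buffer and load each untreated sample beside its irradiated partner, running the gel far enough to separate the two forms.
5. I'll transfer the proteins, probe for HA, and choose an exposure in which the main band doesn't spread over the space above it.
6. I'll look in each pair for a clear slower band induced by UV.

If that band is missing, I haven't confirmed a strong response, so I'll check the lamp, cultures and gel conditions and repeat. If it is clear, I'll record the response as confirmed and tell the instructor to use that setting. I'm setting up ordinary small cultures for an anti-HA blot.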